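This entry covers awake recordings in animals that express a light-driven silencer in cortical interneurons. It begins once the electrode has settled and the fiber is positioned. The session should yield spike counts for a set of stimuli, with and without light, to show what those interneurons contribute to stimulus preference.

Every trial, lit or unlit, reflects the state in which earlier illumination left the cortex. Strong loss of inhibition can make that state irreversibly bursty and unresponsive.

1. Document spontaneous rates, burstiness, and evoked responses before switching on the light. This reference cannot be obtained later.
2. Increase brief pulses from a dim start, without stimuli, and go no higher once firing clearly rises. Exploring brighter settings could compromise the whole session.
3. Hold that setting if 100 × (on − off)/off is about 25–100%, recalibrating for new preparations. Firing is the guide because the same brightness suppresses differently across opsins and animals.
4. Interleave conditions and subtract their baselines separately, because light also raises background firing. Interleaving cannot undo a lasting change.
5. Repeat the reference measurements after calibration and before finishing. Labs report differing outcomes with bright light and no threshold is established, so you must verify stability yourself.
6. Log a null as unresolved if the reference shifted persistently or strong light preceded it. The altered state could mask an effect, so repeat gently in a fresh animal before adding power.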